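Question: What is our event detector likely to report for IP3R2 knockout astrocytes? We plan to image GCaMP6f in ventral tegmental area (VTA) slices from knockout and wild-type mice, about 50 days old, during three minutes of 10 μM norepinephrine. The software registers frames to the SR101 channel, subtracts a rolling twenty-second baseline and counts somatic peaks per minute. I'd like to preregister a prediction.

Best answer: Sideways drift during the solution change is the usual suspect for false events, but your registration should handle that. The larger issue is that the detector assumes both groups will signal in the same form. Any method that continually redefines zero absorbs slow changes. If a manipulation turns pulses into a steady level, the method reports that the signal has gone.

Your rolling window could do exactly that to the knockouts. I'd expect few detected events, and because this deletion largely silences somata in other regions, you'd be inclined to believe it. Yet in the VTA something like 90% of knockout somata can still respond, probably by way of other IP3 receptors. Their response is a prolonged elevation, about a third as high as the large oscillations of wild types. You could end up publishing "abolished" for cells that are mostly responding.

Treat that pattern as provisional, since it comes from one lab. Even wild-type findings are mixed, ranging from nearly every soma at your dose to nothing evident at 40 μM. Whether age, indicator or slicing solutions account for this is untested.

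So preregister a demonstrated wild-type response in your own slices as the condition for interpreting knockouts, with hippocampal astrocytes as a positive control if it fails. Replace the rolling baseline with a fixed pre-drug F0. Start the analysis when the whole field rises two standard deviations above its baseline mean, and use the next sixty seconds. Drop peaks per minute, and compare maximum ΔF/F0, area under the curve and trace shape.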